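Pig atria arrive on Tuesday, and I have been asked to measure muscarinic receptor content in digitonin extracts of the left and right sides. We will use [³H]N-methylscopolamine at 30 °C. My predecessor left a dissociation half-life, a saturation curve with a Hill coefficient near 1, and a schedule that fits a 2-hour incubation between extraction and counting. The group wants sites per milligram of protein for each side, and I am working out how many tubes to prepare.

I need extra tubes to find where binding finally settles. In digitonin extracts of M2 from Sf9 cells, this ligand peaks at roughly 20 minutes and falls to a level that is steady from 9 to 21 hours, so those assays take about 15 hours. Sites apparently move toward lower affinity, which simple dissociation kinetics and a Hill coefficient near 1 do not exclude. If my extracts behave similarly, 2 hours could inflate my numbers.

I cannot simply borrow that timing, especially as atrial extracts really do inactivate, losing about a fifth of their binding over 30 hours at this temperature. I will test concentrations below, near, and above Kd, sampling often in the first hour and again at 3, 6, 9, 15, and 21 hours. A fall that stops above zero favors redistribution, while one that continues points to damage. If it is ambiguous, I will see whether late saturating ligand recovers the binding.

I will choose a time on the plateau at every concentration, check the endpoints against a separate saturation curve, and report capacity specifically for N-methylscopolamine.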